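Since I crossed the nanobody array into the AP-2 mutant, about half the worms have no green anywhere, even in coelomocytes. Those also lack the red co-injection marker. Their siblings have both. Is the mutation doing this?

Almost certainly not. This is ordinary loss of an extrachromosomal array. The nanobody and red marker sit on the same array, which segregates unreliably, so worms that don't inherit it lose both colors together. Transmission of around 50% is entirely normal. If the AP-2 mutation were affecting secretion or uptake, you'd expect red worms with altered green.

Just pick red animals to maintain the strain and for imaging. Avoid relying on chunking, because the array tends to disappear without selection, and freeze the line from plates rich in carriers. If you want reassurance, put five red mothers from each strain on separate plates and count their red progeny. Should the array have been described as integrated, it is probably still segregating from the cross, so single out red worms and keep a plate whose progeny are all red.

For the experiment, confirm that the mutation and any tagged receptor allele are homozygous, and compare against wild type carrying this same array, imaged at the same stage on the same day. Choose worms by the red marker rather than by how good the green looks. Arrays are also lost during cell division, so expect some variation in brightness among carriers. Keep a few nonred siblings on the pad, as they make a well-matched autofluorescence control.

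When you interpret the images, bear in mind that AP-2 loss could reduce coelomocyte uptake and leave more free nanobody in the body cavity. Subtract local background, and ideally image the mutant with the array but no tagged receptor. If much of your signal is normally internalized nanobody, mutant cells may be dimmer without having lost surface receptor, so measure puncta and diffuse signal separately. Integration is only worth the trouble if picking or variability starts to limit you.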